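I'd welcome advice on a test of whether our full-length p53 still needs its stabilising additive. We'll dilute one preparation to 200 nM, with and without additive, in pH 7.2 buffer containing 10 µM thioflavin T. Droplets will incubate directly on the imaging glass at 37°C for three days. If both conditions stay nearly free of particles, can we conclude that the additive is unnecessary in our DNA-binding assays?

Low counts usually raise fears of sticky aggregates lost in pipette tips, but you grow yours where you image them.

However, even your untreated sample contains something added to observe it, and a tracer can shift a process enough to erase a real difference. In yeast, a tagged fragment used to follow Sup35 aggregates can hide a mutation's effect on their size, possibly by recruiting chaperones.

Your tracer is thioflavin T, which at 10 µM inhibits dilute p53 aggregation, perhaps through binding during assembly. It could be doing the additive's job. You might then drop the additive and have protein aggregate in assays that contain no dye.

Cut the dye to the minimum needed for detection. Start at 1 µM, which shows single aggregates without significant inhibition. Without additive, grow samples in 0, 0.5, 1, 5 and 10 µM dye, equalising it just before the final count. Test the additive at the lowest dose that gives live images and reproduces the zero-dye result.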